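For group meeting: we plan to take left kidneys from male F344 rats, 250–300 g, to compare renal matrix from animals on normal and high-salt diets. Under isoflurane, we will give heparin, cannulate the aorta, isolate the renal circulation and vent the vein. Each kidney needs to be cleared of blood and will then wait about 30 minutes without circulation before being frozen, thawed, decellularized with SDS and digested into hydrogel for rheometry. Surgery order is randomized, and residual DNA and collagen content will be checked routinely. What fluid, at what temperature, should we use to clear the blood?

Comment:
Thirty minutes without circulation sounds like a reason to reach for cold preservation solution, so we should ask what could be lost in that time. Tubular cells will run down their ATP within minutes and begin to swell. Those are the injuries that transplant solutions limit, but we are about to freeze these cells and dissolve them in SDS. Their survival has no bearing on our measurement.

Matrix breakdown would matter more, particularly if salt-injured kidneys carry more protease activity. Yet mature collagen turns over across weeks to months, and a kidney of about one gram, flushed with several times its own volume, will reach the temperature of the fluid almost immediately. Half an hour at room temperature, with no reperfusion to bring in neutrophils, should do very little beside hours of detergent and a day or more of deliberate digestion. Randomized surgery order also spreads any drift in handling across both diets.

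We might wonder whether sodium in the flush could blur the dietary comparison. The differences we care about are deposited and crosslinked protein built up over the feeding period, which a few minutes of isotonic salt will not undo. Small ions will be exchanged many times during washing, and the buffer we use at neutralization will set the ionic strength for gelation.

Retained blood is the thing this step actually controls, since clots could obstruct later detergent access. The kidney holds only a few tenths of a milliliter, so 10 to 20 mL provides dozens of vascular volumes. With the animal heparinized and the vein vented, a simple salt solution should clear it readily. Chilling would make the fluid more viscous without a useful gain, while warming would add equipment for no benefit.

We will use ordinary PBS at room temperature, flushing gently until the kidney is evenly pale and the effluent runs clear. We are confident that this is adequate for hydrogel rheometry and that the protocol needs nothing added.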